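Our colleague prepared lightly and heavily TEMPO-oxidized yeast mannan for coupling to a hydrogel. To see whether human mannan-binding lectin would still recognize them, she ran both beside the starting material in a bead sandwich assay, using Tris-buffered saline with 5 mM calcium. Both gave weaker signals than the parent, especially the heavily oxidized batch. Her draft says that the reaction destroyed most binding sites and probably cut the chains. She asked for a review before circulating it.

Repeat the comparison across a calcium series before calling any sites destroyed. With this lectin, 5 mM can exaggerate the disadvantage of carboxylated mannan. Raising calcium to 30 mM or more can restore some of its signal, though not all, without changing the parent's. Calcium already far outnumbers the carboxylates, but that does not exclude local association, charge screening or altered conformation.

1. Make 20 mM Tris, 150 mM NaCl and 0.1% Tween-20, pH 7.4, with 5, 30 or 100 mM CaCl₂. Use the same level for capture, washes and detection.
2. Dilute all three polymers twofold from 100 ng/mL in each buffer. Continue well below 3 ng/mL, where the parent may still saturate the readout.
3. Include blanks for every buffer, and verify that EDTA in excess of calcium eliminates binding.
4. Choose an unsaturated, blank-corrected signal. For each batch and buffer, calculate R = oxidized concentration / parent concentration at that signal. A falling R with a stationary parent curve reveals a buffer-dependent deficit.
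5. Compare at the lowest calcium level where R flattens, adding levels if it has not. Show every level in the draft, and describe only the residual gap as beyond rescue by calcium.
6. Run 5 mM calcium with 75 mM additional NaCl, which matches the ionic strength at 30 mM calcium. Equal recovery would suggest general screening, a possibility that remains untested.

The claim about cut chains needs molar masses from size-exclusion chromatography with light scattering, because elution can shift without substantial shortening. Keeping both batches is useful, since signal tends to fall with increasing oxidation, but each needs its own R because no general correction factor exists.

Finally, a sandwich signal combines capture and detection, so she should not translate it into affinity per residue. If the gel is intended for physiological use, she should also measure near 1.2 mM free calcium.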